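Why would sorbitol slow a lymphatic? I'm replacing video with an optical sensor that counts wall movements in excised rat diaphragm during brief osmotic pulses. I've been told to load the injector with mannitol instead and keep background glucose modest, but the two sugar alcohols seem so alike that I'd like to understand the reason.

Sorbitol is an intermediate in the polyol pathway and may act through it, but that explanation is untested. The slowing itself is established: substituting sorbitol for 33 mM glucose roughly halves frequency in this tissue at constant osmolarity, however you count contractions. Mannitol is the better choice regardless of mechanism.

High glucose slows mouse popliteal lymphatics, so fix yours at a level that preserves the rate seen around 5 mM. Keep salts constant, deliver one mannitol pulse per specimen alongside time-matched controls, and finish within about 20 minutes of first mannitol exposure.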